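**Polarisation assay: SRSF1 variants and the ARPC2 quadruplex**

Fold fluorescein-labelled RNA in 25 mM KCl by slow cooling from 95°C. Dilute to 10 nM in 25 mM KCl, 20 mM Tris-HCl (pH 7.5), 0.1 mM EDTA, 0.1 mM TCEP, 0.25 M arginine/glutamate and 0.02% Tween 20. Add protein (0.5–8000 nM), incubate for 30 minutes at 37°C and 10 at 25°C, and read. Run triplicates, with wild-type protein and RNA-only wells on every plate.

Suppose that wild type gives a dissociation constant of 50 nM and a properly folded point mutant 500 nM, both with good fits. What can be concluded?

I start from what polarisation assays were built around: a small, stable fluorescent ligand binding a larger, soluble partner, with the ligand dilute enough to leave most of that partner free. A short RNA and SRSF1 provide the size contrast, but I need to consider the other properties.

Is the RNA stable in this buffer? Arginine's guanidinium group can interact with guanines and phosphates, so at 0.25 M it might loosen or reshape the quadruplex. To change my reading, it would have to displace most of the RNA from that fold. Yet RNA quadruplexes strongly favour the parallel form and are held together by potassium in a channel that arginine cannot occupy. The RNA is prefolded, potassium stays at 25 mM, and this concentration is far below that at which guanidinium usually acts as a denaturant. A modest stability shift is plausible, but wholesale restructuring is unlikely. The additive probably does screen electrostatic contacts, so the constants belong to this buffer, which both proteins share.

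Is the protein soluble? SRSF1 tends to aggregate and phase-separate, which could raise polarisation misleadingly. But the arginine/glutamate counters precisely that, Tween limits sticking, and both curves fit well with midpoints far below the highest concentration. I see little reason to suspect it here.

Is the probe dilute enough? At half saturation, 10 nM RNA takes up about 5 nM protein for one-to-one binding, roughly a tenth of the wild-type constant and trivial beside a tenfold difference. The top concentration also brings the mutant to about 94% saturation, so its plateau is reasonably defined.

I conclude that the mutation weakens binding to the ARPC2 quadruplex RNA about tenfold under these conditions, roughly 1.4 kcal/mol at 25°C. Since the mutant is folded, the residue probably contributes to binding, although this alone does not establish direct contact, quadruplex selectivity or unfolding activity.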